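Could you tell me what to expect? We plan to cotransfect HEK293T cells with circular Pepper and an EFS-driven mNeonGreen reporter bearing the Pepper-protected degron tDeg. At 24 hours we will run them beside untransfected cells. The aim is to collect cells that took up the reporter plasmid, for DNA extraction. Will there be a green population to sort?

Yes, though a generously expressed, regulated protein does make me pause, because excess can hide differences. Mice making extra copies of a weakened transcription factor, for instance, can look less impaired than they should.

To mislead you, that effect needs a comparison between regulated states. With tDeg, EFS exceeds the range in which Pepper-free cells stay dark, probably by overrunning degradation, so activation is about twofold where UbC gives tenfold.

You, however, are asking only which cells received the reporter. Some of your green will probably be unbound protein, but bound or unbound, it comes from that plasmid. Untransfected cells make none. Keep EFS, set the gate above the untransfected sample, and collect the green cells.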